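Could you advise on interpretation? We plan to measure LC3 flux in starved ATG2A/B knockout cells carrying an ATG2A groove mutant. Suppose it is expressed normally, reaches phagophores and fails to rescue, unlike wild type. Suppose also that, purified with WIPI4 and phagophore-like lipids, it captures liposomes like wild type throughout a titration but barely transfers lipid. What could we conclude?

You would be assigning a defect to one activity of an altered protein, which misleads when the alteration breaks something else too. For example, stripping GFP of lysines to prevent degradation leaves little protein, possibly through misfolding.

With ATG2A, the extra casualty can be membrane tethering, which normal expression and localisation cannot vouch for. Failed rescue would then exaggerate the need for transfer.

That requires impaired tethering, however, and your liposome capture measures it directly, for this mutant, under relevant conditions. The titration excludes a defect hidden by saturation. You could report that your data support a requirement for lipid transfer, with no tethering caveat.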